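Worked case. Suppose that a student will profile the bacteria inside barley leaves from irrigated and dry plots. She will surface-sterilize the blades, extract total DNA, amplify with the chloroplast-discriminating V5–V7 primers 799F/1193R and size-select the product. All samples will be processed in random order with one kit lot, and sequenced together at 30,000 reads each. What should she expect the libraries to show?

Batch effects are the usual fear, but randomized processing with one lot and one run keeps them from tracking treatment. More consequential is that the thing to be measured is a trace within a mass of related material. Selectivity is relative: a small leak from a very large pool can exceed everything recovered from a small one.

The large pool here consists of organelle rRNA genes. The primers disfavour chloroplasts, and sizing removes the longer mitochondrial product, but neither barrier is necessarily complete. If either leaks, she will see mostly barley, underestimate bacterial richness, and perhaps overlook an effect of drought.

The size of the leak cannot be deduced. Experience varies among laboratories, for untested reasons, from almost purely bacterial libraries in poplar and olive to more than 90% host in tomato galls. Nor will a gel tell her, since chloroplast and bacterial products are similar in length.

She should therefore sequence a pilot and sort the reads into bacterial, chloroplast and mitochondrial. If host reads are few, she can proceed. If they dominate, she needs blocking oligos matched to the barley rRNA genes of whichever organelles appear. A mitochondrial blocker alone can suffice in wheat leaves, but barley may differ. Each oligo should match bacteria poorly, melt above the primers and carry a 3′ C3 spacer so that it cannot be extended. She should add them to the first PCR, starting at five to ten times the primer concentration, tune this together with annealing temperature, and sequence three extracts with and without blocking to measure the gain and look for lost taxa.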